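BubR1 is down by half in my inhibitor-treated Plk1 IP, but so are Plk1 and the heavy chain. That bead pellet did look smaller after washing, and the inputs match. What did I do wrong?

You most likely lost about half the beads during the washes. The heavy chain comes from the antibody you added, so it should be equal in every tube whatever the inhibitor does. With heavy chain, Plk1 and BubR1 all halved, matching inputs and a smaller pellet, bead loss explains everything. The other possibility is that the tube received fewer beads to begin with, since slurry settles within seconds. Comparing pellets before and after washing will separate the two next time.

You can still get a provisional answer from this blot. Using an unsaturated exposure, divide BubR1 by Plk1 in each IP lane. From your description the ratio is unchanged, so this run gives no evidence that the inhibitor disrupts the interaction.

For the repeat, dispense 30 to 40 µl of 50% slurry per sample with a cut or wide-bore tip, remixing before each tube. Binding the antibody to one batch of beads and then splitting it also helps. Spin at about 1,000 g for a minute, let the tubes stand briefly on ice, and remove washes by hand, leaving roughly 50 µl above the pellet. Only after the last wash should you take off the remainder with a fine gel-loading tip, then elute in equal volumes of sample buffer. Collect each wash in a clean tube so that you can recover any beads you pick up. If losses continue, magnetic beads make it much easier.

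Aim for three independent repeats with an IgG control, and report BubR1/Plk1 relative to vehicle. If recovery is even and the ratio still does not move, consider the type of inhibitor. A reversible polo-box ligand can wash out and let the complex re-form, so keep it in the lysis and wash buffers, along with phosphatase inhibitors to preserve the docking site. An ATP-site inhibitor need not reduce binding at all, because Plk1 docks on BubR1 mainly through a site primed by Cdk1.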